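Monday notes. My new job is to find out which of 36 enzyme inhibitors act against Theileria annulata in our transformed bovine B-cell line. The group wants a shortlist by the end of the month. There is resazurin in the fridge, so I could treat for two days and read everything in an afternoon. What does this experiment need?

Resazurin would mostly tell me about the B cells. They can keep dividing normally for days while a compound cuts their parasite load about as much as buparvaquone does, so I could throw away a real hit. I need to see the parasites under all 36 treatments. I'll dose at 10 µM for 48 hours, include vehicle and 50 ng/mL buparvaquone, stain with DAPI and anti-H3K18me1, and count host cells and parasite nuclei in 30 fields per condition. Inhibitors that bring nuclei per cell below vehicle go on my shortlist.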